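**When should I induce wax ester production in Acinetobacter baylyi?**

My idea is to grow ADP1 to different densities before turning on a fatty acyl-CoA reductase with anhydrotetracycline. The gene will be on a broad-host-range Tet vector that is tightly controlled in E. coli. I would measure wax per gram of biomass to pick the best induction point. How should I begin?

**Best answer:** Tight control in one host need not carry over to another. Pseudomonas putida provides an example: one strain expresses a particular E. coli-regulated Tet cassette practically nonstop, even at low copy. Other Tet designs work in that species, with outcomes varying by lab.

If ADP1 did likewise, your induction points would be meaningless. Put GFP into your actual vector, grow ADP1 transformants with and without inducer, and subtract empty-vector fluorescence. Run the density series only if untreated cells stay near background and treated ones are bright.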